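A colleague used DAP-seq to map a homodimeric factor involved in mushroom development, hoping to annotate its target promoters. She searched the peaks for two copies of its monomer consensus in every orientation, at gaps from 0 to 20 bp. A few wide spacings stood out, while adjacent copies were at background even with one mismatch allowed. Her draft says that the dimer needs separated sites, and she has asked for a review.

The negative result falls at 0–1 bp gaps, where one subunit may prefer entirely different bases. Even the commonest dimeric site could escape her search, and one mismatch is unlikely to recover it. Evidence for this comes from plant MYBs, so she should test her own protein. I recommend SELEX with full-length protein and long random inserts, learning whole-site matrices with neither half constrained. She should measure enrichment against shuffled peaks, then change any altered half's informative bases and check that matches drop sharply. Meanwhile, the draft should call tight spacings unresolved.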